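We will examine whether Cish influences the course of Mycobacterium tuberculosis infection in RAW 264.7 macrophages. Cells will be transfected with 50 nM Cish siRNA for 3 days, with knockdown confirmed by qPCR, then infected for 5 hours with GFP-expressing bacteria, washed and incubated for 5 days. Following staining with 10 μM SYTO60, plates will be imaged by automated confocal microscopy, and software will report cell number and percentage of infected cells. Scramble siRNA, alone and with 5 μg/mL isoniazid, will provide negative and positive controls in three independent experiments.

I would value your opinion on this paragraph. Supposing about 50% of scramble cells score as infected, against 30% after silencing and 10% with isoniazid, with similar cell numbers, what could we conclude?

Let's imagine that our conclusion proved wrong although the qPCR, scramble and isoniazid all behaved, and work back from the images. We score a cell as infected when enough GFP falls inside its outline. Selective loss of heavily infected cells could lower that fraction, but going from 50% to 30% this way means losing nearly 30% of all cells. Similar counts argue against that, unless regrowth happened to fill the gap, and isoniazid shows that the assay responds to reduced bacterial growth.

Further back, we confirm knockdown on day 3 but read the plate on day 8, and dividing RAW cells dilute their siRNA. Some recovery of Cish is likely. However, that would usually weaken an effect, and it would not create a 20-point drop. It does mean that the difference may arise early. With only an endpoint, reduced uptake during the five hours could look like reduced replication or spread, although any of these would be an influence on infection.

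Finally, we reach the siRNA itself. The qPCR shows that Cish fell, while scramble controls for transfection, but neither reveals other transcripts silenced by this sequence. At 50 nM that is a credible possibility. It would have to account for most of a 40% relative reduction, in a direction that Cish, a suppressor of cytokine signalling, could readily explain. We would favour the on-target reading, and a second independent siRNA or a rescue would secure it.

We can conclude that Cish siRNA lowers the infected fraction at day 5 by about 40%, half the drop seen with isoniazid, without evident cell loss. This supports Cish being a host factor that favours M. tuberculosis infection in these macrophages. It does not yet show increased killing or identify the stage affected, for which we would image just after the wash and follow bacterial load per cell over time.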